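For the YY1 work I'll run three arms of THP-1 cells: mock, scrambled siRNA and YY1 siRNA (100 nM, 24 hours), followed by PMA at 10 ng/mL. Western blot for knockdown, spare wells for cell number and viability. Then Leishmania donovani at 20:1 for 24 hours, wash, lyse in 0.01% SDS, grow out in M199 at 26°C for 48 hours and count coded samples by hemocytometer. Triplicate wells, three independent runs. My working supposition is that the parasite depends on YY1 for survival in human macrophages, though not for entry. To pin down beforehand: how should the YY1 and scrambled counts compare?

Your final count reflects how many parasites enter, survive, stay in the well, come through lysis and then multiply. On your supposition, entry is equal, so the first place to lose them unfairly is the wash. Because knockdown precedes PMA, it could reduce cell number or adherence, and detached cells take their parasites with them. Halving the monolayer could halve the count, but your spare wells would reveal a loss of that size, provided they get the same washes.

Next, some uninternalised promastigotes will survive washing and grow alongside the released parasites. That background should be similar in both arms, so it would narrow a difference, and would hide it only if it rivalled the intracellular population. Brief exposure to 0.01% SDS should likewise recover a similar fraction from each arm. Outgrowth could erase the difference if cultures plateaued, but roughly a few hundred thousand parasites per millilitre, with a lag and three or four doublings, would reach a few million, below the usual ceiling of tens of millions. The counts should therefore remain roughly proportional to viable parasites recovered.

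I also considered whether PMA-treated THP-1 cells could give an effect peculiar to the line. They take up and harbour L. donovani, and both arms share the same background. To overturn the prediction, they would have to bypass a YY1 requirement present in primary macrophages, and nothing here suggests that. Primary cells would be a later test of generality.

If your supposition holds and knockdown persists through infection, the YY1 siRNA wells should give fewer promastigotes than the scrambled wells, with scrambled close to mock. The size of the drop will depend on the depth of knockdown and how much killing occurs within 24 hours. With comparable host cell numbers, that would support a survival requirement, and an early uptake count would confirm your assumption about entry.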